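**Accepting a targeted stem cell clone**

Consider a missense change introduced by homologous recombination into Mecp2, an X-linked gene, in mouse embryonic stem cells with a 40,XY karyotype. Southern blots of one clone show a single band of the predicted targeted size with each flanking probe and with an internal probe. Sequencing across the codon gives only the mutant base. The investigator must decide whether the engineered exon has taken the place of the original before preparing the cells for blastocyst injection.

Most people would first match the bands and sequence to the targeting map, and here that is sufficient. Such evidence can mislead at an autosomal locus, where the untargeted chromosome supplies normal signal and hides any normal copy retained in a large tandem duplication. Dosage measurement or further breeding is then needed. These cells, however, have one X chromosome. A retained normal exon would show up plainly as a normal band and base, and neither appears. Record the clone as a replacement and proceed with the usual preparations for injection.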